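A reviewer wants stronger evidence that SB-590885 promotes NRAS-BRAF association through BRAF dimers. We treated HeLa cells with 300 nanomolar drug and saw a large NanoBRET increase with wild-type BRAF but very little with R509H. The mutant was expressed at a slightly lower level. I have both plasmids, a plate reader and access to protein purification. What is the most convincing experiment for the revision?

Most people would adjust the DNA amounts and repeat at equal expression. That is useful, but it leaves the larger problem untouched: R509H can bind type I inhibitors such as yours several times more weakly. At 300 nanomolar, you may be comparing occupied wild type with partly empty mutant.

Lead the revision with an affinity comparison for SB-590885 itself, since shifts for other compounds cannot substitute for it. Purify the two kinase domains, find their individual tracer Kd values by TR-FRET, and titrate in your drug. Ki equals IC50 / (1 + [tracer]/tracer Kd), provided that protein is too dilute to deplete the ligands.

Follow with full cellular curves for NRAS association and BRAF dimerization, reaching high enough to offset any affinity loss. Show the reviewer absolute BRET changes and the fold shifts in Ki and both EC50 values.

Unchanged binding with no dimers and no response would support your claim. If binding is weaker, demonstrate saturation in cells, validate another interface mutant, or concede that necessity remains unsettled.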